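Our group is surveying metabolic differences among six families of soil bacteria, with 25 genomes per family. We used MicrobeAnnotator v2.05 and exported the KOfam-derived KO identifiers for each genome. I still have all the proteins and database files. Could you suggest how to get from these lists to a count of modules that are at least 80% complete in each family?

Your annotator version stands out, because v2.05 keeps every hit to profiles without bit score thresholds. Spurious matches can push modules past 80%.

Before counting, look up those KOs in your KOfam metadata and take them out. Restore only matches scoring as high as the poorest sequence used to construct their profile, or leave the affected modules unassessed.

Next, search the proteins lacking assignments again, allowing half the existing threshold and e-values up to 1e-5. Add a KO only where every qualifying hit for that protein supports it, and count modules from the revised lists.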